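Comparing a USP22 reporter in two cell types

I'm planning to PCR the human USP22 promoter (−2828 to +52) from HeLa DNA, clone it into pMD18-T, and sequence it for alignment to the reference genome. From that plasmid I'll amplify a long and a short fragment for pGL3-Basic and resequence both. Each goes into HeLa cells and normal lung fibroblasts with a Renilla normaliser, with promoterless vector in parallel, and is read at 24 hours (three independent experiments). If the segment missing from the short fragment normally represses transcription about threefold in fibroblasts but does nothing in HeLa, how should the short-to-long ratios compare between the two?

Because your template is HeLa DNA, the clone could carry a tumour-specific variant or a PCR error. Even Taq would introduce only roughly one to a few changes across 2.9 kb, and one would have to hit an important regulatory site to erase a threefold effect. Your alignment and resequencing will reveal any such changes, so you can replace a suspect clone. HeLa methylation is lost during amplification, and both cell types receive identical constructs, so the DNA source is unlikely to matter.

Fibroblasts will probably transfect less well, and the two cell types may drive Renilla differently, but those factors largely cancel when you divide short by long within each cell type. They would matter if the long construct's signal approached background, which your promoterless vector will show. The smaller plasmid may also have a modest advantage in copy number and uptake, but that should lift both ratios similarly.

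You should therefore expect a Renilla-normalised short-to-long ratio of about 3 in fibroblasts and about 1 in HeLa. Deleting the segment relieves repression only in fibroblasts, so their ratio should be roughly three times the HeLa ratio, even if absolute promoter activity is much higher in HeLa.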